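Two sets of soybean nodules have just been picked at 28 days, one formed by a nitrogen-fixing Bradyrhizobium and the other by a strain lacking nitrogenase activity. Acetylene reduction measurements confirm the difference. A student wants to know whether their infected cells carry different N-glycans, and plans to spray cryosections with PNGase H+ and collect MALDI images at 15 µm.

A glycan peak requires a protein that stays in place and an enzyme that can reach it. Unfixed sections may fail either condition and yield nothing. Hence, treat the nodules with 10% formalin for 24 hours and embed them in paraffin. Crosslinks then need loosening, so steam dewaxed, rehydrated sections for 30 minutes in citraconic buffer near pH 3. PNGase H+ needs that acidity, so dry without exchanging into water. The explanation is unproven and outcomes elsewhere are mixed, so first confirm that one section yields xylosylated and core-fucosylated glycans.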